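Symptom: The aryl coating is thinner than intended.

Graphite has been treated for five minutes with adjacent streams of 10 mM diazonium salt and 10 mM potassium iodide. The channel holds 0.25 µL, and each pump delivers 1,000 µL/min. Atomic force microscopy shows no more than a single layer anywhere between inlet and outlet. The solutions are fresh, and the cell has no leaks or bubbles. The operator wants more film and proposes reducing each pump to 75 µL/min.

Film growth depends on how many aryl radicals survive beside the graphite. When liquid stays in the channel for around a second, the iodine made along with those radicals can apparently build up enough to suppress growth. Slowing an already slow stream can then make the coating thinner.

Here, however, 0.25 µL divided by a total of 2,000 µL/min gives a residence of only 7.5 milliseconds. The streams leave with little chance to mix or react, and iodine has no time to accumulate. The ordinary diagnosis is right: the flow is too fast.

Reduce both pumps to 75 µL/min as proposed. This gives 0.1 seconds, still well short of the range where slow flow is known to hurt. Repeat the five-minute treatment on fresh graphite, rinse it, and measure a step down to bare substrate at the same location as before. Expect a modest gain, on the order of a nanometre at most. If more film is needed, run for longer, bearing in mind that layers after the first grow slowly.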